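After an hour in heavy carbon dioxide, roughly half of a cassava leaf's signal for sedoheptulose bisphosphate, a photosynthetic intermediate, can remain unlabelled. That portion may be a separate pool or another compound, and counting it exaggerates the working supply. A total can include more than its name suggests.

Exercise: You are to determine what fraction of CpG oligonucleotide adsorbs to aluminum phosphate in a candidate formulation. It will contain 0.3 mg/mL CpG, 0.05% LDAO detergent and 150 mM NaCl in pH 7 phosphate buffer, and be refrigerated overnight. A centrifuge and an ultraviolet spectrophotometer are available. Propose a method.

Solution: These instruments reveal total loss from the liquid, which lumps together every cause of loss. Adsorbed CpG is like the leaf's working pool, and CpG lost otherwise is like the unlabelled remainder. Since this negative adjuvant should bind little, the remainder could dominate. Here we distinguish them by omitting ingredients instead of labelling.

LDAO at this level can apparently precipitate free CpG, even in neutral saline that looks clear, and even in the aluminum-free control. Not all laboratories see this, so first incubate and spin aluminum-free CpG with and without LDAO. Divide the first supernatant's blanked A260 by the second's. Reduce the detergent if necessary until recovery is complete, and only then add adjuvant and calculate binding as 1 − (supernatant/control).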